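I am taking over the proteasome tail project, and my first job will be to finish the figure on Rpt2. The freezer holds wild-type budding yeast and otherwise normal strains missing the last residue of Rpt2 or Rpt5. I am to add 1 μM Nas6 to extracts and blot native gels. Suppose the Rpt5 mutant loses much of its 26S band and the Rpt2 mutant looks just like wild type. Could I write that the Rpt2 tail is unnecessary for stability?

I couldn't, because I would have removed only a third of the HbYX motif. One residue is enough to make Rpt3 or Rpt5 sensitive to Nas6, but the same change in Rpt2 can look entirely normal. Taking off all three reveals dissociation. The Rpt5 lane would tell me my Nas6 works, without telling me that my Rpt2 allele is an adequate test.

Perhaps the shortened tail hangs on through its tyrosine, or perhaps its defect is just below detection. I don't need to settle that, since I need the same new strain either way.

First I'll delete the last three residues of Rpt2. In this ordinary yeast background, that leaves enough 26S to work with. Then I'll grow it beside wild type, the old Rpt2 mutant and the Rpt5 mutant, and make all four extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP.

The routine doses are 0, 0.1 and 1 μM Nas6, but to resolve a negative I'll use 0, 1 and 10 μM. I also want tubes that get ATPγS before Nas6, which nearly prevents dissociation even with full deletions. My negative control protein will be Rpn14. Hsm3 would be useless for that, since it breaks up wild type.

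I'll run 4% native gels and immunoblot them, because a peptidase overlay alone could make assembly look poorer than it is. I'm looking for loss of 26S and gain of free particles relative to each untreated lane. Rpt2 responds visibly less than Rpt5, so I mustn't dismiss a modest shift.

If both Rpt2 alleles respond, I can use either at the dose that works. If neither does while Rpt5 responds, I'll measure affinity or gating before claiming anything. If only the full deletion responds, I'll put it in the figure and write that the tail contributes to stability.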